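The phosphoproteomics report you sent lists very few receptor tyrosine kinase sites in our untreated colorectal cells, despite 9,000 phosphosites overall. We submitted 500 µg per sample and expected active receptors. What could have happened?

Most likely the method missed them. Phosphotyrosine typically makes up only about 1% of sites after standard IMAC or TiO2 enrichment, so 9,000 sites might include around a hundred, mostly from abundant proteins. Their absence doesn't show that the receptors are inactive.

Basal activity may also be low, particularly after serum starvation or in KRAS or BRAF mutant lines, where ERK feedback can dampen receptor signaling. The other possibility is loss during harvest, since tyrosine phosphatases act quickly during trypsinization or lengthy washes.

First, filter the report for tyrosine sites. Around 1%, including staples such as CDK1 Y15 and GSK3B Y216, fits an ordinary global run. Then blot retained lysate for a site such as EGFR pY1068, alongside freshly lysed cells with and without 100 ng/mL EGF for five minutes. Signal in the retained lysate points to detection limits, signal in fresh but not retained untreated lysate suggests handling, and signal only after EGF indicates low basal activity.

If you starved the cells overnight, they may have made less of their own ligand, such as FGF2. Some lines keep signaling without serum, so check yours by comparing your expected receptor's phosphorylation and ligand levels in starved cells and in 10% serum.

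For a repeat, request phosphotyrosine enrichment with an antibody or SH2 superbinder, ideally from 5 to 10 mg per sample. Lyse directly on the plate in 8 M urea with 1 mM activated orthovanadate, and include a stimulated control. If material is limited, a phospho-RTK array works with a few hundred micrograms in its own lysis buffer.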